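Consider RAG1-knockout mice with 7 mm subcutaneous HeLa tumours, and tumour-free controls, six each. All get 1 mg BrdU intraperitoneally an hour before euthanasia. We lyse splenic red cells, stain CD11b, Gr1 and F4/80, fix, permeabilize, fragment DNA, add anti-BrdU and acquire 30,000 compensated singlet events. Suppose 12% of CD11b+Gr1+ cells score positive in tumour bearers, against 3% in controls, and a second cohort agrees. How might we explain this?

We are most likely seeing tumour-driven myelopoiesis in the spleen, with about four times the fraction of CD11b+Gr1+ cells in S phase. Tumour-derived cytokines can expand immature myeloid cells without T or B cells, and one hour leaves little time for labelled cells to arrive from marrow.

Might anti-BrdU simply be sticking to fixed myeloid cells? Our identically stained controls limit that background to 3% at most, including their real proliferation. Stickiness would have to rise at least fourfold in tumour bearers, in both cohorts, and it usually gives a dim shift, whereas incorporation gives bright staining. We can reasonably read the increase as local proliferation.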